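A blot probed with soybean lectin can go blank when plants are engineered to add fucose to the sugar chains that this protein binds. That looks like complete conversion, but chains lacking the lectin's target sugar are blank too. Whenever different products give the same response, assigning it all to the desired one exaggerates the yield. Keep that in mind when choosing between our services.

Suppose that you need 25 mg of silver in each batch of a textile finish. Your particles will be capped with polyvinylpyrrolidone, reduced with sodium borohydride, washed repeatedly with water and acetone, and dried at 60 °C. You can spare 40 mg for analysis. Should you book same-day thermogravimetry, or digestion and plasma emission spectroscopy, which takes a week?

The first service gives one response, remaining weight, for every substance that withstands the furnace, so it flatters any single one of them. Silver is like the correctly finished chains, and retained salt is like the incomplete ones. Mistake the second for the first and your fabric will carry less silver than you claim.

For this synthesis, we recommend waiting for the spectroscopy. Borohydride turns into sodium borate, which dissolves poorly once acetone is added and can return to the pellet at every wash. Our furnace dehydrates it without removing it, so we can report even a perfectly flat residue only as an upper limit for silver.

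Submit dry powder from the batch that you will use. We will digest a weighed portion in nitric acid and report its silver fraction. Divide 25 mg by that fraction to find how much powder each batch of finish needs.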